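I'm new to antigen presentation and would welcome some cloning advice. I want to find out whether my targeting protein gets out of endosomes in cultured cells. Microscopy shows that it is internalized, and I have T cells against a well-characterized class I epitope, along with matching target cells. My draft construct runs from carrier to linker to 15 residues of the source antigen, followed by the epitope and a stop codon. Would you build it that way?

Move the stop codon 13–16 native residues past the epitope, keeping your upstream flank. As drafted, the epitope has a finished C-terminus and can occupy surface MHC-I straight from the medium, mimicking escape. With a tail, presentation requires cutting in the cytosol. A token extension won't do, because below about seven residues you can lose genuine presentation as well. Evidence for these lengths is limited to one epitope and carrier type, so compare several. Use whichever stimulates best following 18 hours at 37 °C while giving nothing following 3 hours at 4 °C.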